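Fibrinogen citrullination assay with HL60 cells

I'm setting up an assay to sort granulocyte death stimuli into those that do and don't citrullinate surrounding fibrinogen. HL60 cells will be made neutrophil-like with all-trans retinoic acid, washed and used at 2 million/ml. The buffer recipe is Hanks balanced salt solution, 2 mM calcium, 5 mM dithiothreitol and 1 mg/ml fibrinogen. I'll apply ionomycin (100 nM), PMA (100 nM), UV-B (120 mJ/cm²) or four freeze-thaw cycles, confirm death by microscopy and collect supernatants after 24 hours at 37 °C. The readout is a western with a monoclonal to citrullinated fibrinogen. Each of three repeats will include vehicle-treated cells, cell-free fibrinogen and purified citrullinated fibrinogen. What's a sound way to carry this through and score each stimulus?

Calcium and DTT support the activity of released PAD enzymes, so the main question is whether a blank lane could reflect lost fibrinogen. HL60 cells contain elastase and related proteases, and some clipping over 24 serum-free hours is likely, especially of the alpha chain. A false negative, however, requires loss of nearly all detectable epitope. With abundant substrate, a sensitive western and DTT working against these disulfide-stabilised proteases, weakened or shifted bands are more likely than complete erasure. Reprobing for total fibrinogen checks this and also reveals any loss by precipitation.

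Vehicle-treated cells may also die in this buffer and release PAD. That would obscure the classification only if their signal approached that of the stimulated cells, and the planned control measures it directly.

The assay can proceed as designed. Confirm death, clear the supernatants identically, boil promptly in reducing sample buffer and load equal volumes. Score a stimulus positive when fibrinogen bands or identifiable fragments consistently exceed both vehicle and cell-free controls at an unsaturated exposure. Score it negative when the signal remains at background despite confirmed death, retained fibrinogen and a working positive standard. Freeze-thaw should be positive. Only a sample showing substantial fibrinogen loss needs to be left unscored and repeated, using EDTA-free protease inhibitors if fragments are evident.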